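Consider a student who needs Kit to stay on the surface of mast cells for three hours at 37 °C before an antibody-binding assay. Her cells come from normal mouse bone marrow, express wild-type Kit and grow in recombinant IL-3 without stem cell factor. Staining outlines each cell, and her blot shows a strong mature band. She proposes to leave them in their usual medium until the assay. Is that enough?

Yes, it is. Retention becomes difficult with constitutively active Kit, which is continually internalised. Blocking clathrin alone can divert that receptor into a raft route that destroys it within about three hours, so we would combine Pitstop 2 with filipin. Laboratories disagree about that effect, so you would test it in your own line. But notice that her receptor is wild-type and has no ligand. It already stays at the surface, leaving little traffic to divert. She should go ahead without inhibitors, and confirm surface staining and the mature band at three hours.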